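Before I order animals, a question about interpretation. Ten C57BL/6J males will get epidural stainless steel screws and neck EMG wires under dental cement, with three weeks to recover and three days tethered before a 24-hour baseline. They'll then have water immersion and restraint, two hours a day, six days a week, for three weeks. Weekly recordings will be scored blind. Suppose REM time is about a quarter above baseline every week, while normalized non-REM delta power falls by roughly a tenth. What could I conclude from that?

Cemented epidural screws sit outside the brain and usually record stably for months, with most healing finished by three weeks. Could they be drifting anyway? That would mainly change amplitude, which normalizing to total power largely cancels, and failing EMG would be visible during scoring. Deterioration should also build over time, whereas your REM rise is there at week one and then holds. So I wouldn't blame the electrodes.

I'd conclude that this stress regimen is accompanied by a sustained REM increase, with no evident habituation over three weeks, and modestly lower relative delta power, consistent with lighter non-REM sleep. Keep recordings at matching clock times, and go ahead and order.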